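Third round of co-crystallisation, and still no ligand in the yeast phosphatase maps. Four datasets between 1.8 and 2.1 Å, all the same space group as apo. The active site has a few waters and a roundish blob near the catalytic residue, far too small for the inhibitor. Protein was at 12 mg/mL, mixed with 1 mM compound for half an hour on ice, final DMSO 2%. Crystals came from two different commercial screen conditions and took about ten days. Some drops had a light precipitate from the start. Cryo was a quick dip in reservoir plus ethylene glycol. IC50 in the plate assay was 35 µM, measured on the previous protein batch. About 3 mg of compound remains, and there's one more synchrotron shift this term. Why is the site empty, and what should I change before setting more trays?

My best bet is that the blob is phosphate or sulfate, and that it is outcompeting a weak inhibitor. Check both screen recipes and your purification buffers, including for mimics such as cacodylate. Then model the ion and see whether it refines sensibly, allowing for a metal if your enzyme uses one. If it fits, desalt the protein and seed into conditions without oxyanions, ideally PEG with chloride or acetate.

Three other causes are worth addressing:

- Too little compound may be dissolved, as the early precipitate hints. Spin 1 mM compound in protein-free mother liquor and measure the supernatant by UV or HPLC. If it is low, try 5 to 10% DMSO, or form the complex at 1 to 2 mg/mL protein and then concentrate it.
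- The cryo dip may wash it out, since weak ligands can leave in seconds. Always include compound at the drop concentration or higher.
- Binding may be weaker than the IC50 suggests, or an artefact of aggregation. Confirm it by thermal shift or, better, ITC.

Before setting trays, repeat the IC50 on the current batch with 0.01% Triton X-100, then at the crystallisation pH, then with each reservoir component added. That takes about a day and should show where inhibition is lost. If detergent abolishes it, save the shift for another compound. Also check the existing difference maps outside the active site, in case it binds elsewhere.

If binding holds up, I would soak apo crystals, which uses little material. For a compound of 350 Da, 3 mg makes about 170 µL of 50 mM stock. Wash crystals in oxyanion-free stabilising solution, then soak at 2 to 5 mM, solubility permitting, for one hour or overnight. Freeze several of each, plus DMSO-only controls.

If soaking cracks the crystals, or neighbouring molecules block the site, rescreen the complex for a new crystal form, starting early enough to allow for ten days of growth.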